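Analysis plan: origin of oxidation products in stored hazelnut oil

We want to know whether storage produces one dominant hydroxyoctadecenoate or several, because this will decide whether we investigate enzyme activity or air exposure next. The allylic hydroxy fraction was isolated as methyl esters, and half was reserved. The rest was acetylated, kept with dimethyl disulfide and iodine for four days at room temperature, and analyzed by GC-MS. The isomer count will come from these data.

We will not count each product as a precursor, because one allylic acetate gives mainly two isomeric mono(methylthio) alkenes. We will find these at mass 342 and pair their ions at 86 plus the mass of each group flanking the allylic unit. Tris(methylthio) products, at 436, should remain minor. Each pair locates only three carbons, so the count will rest on oxygen positions in reserved material after hydrogenation and acetylation. Free alcohols would give mainly normal bis(methylthio) adducts, but acid hydrolysis would destroy those and again leave mostly thioethers.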